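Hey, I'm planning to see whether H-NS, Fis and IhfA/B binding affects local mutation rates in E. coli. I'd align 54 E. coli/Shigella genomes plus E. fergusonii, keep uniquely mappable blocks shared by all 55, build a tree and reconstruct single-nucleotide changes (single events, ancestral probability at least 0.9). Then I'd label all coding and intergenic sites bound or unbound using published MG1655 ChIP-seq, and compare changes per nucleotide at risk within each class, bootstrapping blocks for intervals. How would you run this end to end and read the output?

Differences between strains are mutations that arose and then survived, so your counts combine mutation with selection. That matters here because selection removes most amino acid changes and many regulatory ones, and it acts unequally on bound and unbound DNA. Fis and IHF often occupy constrained promoter regions, while H-NS favours AT-rich, weakly expressed genes that are often less constrained. Those differences could match or exceed a modest binding effect, even reversing its sign. Separating coding from intergenic sites leaves that bias within each class, and bootstrapping cannot remove it.

I'd keep your alignment and reconstruction, root on E. fergusonii and mask recombinant tracts, but base the main analysis on fourfold degenerate sites. Exclude overlapping genes and gene starts, where synonymous positions have other functions. For each protein, calculate changes per ancestral nucleotide at risk separately for each mutation type, so that base composition cannot pose as a binding effect. Then compare bound with unbound sites, adjusting for neighbouring bases, expression, chromosomal position and the other proteins, and bootstrap blocks for intervals.

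An adjusted ratio below one would suggest lower mutability in bound DNA, and above one higher mutability, assuming MG1655 binding is broadly conserved. Check that it persists without highly expressed genes, where codon selection is strongest. Report the all-site and intergenic comparisons as substitution patterns only, since a deficit there could simply reflect conservation.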